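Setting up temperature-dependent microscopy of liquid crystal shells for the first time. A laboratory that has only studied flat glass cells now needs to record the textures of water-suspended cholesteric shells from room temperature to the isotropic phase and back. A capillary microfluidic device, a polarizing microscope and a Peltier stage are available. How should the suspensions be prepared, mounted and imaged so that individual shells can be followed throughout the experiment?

Use filtered 5 wt% PVA, at least 98% hydrolysed and dissolved at 90 to 95 °C, for both aqueous phases, giving planar anchoring and osmotic balance. The grade matters because shells in the usual 87 to 89% PVA can burst within seconds of cooling back from isotropic. That grade also lets anchoring change near clearing, giving polygonal textures that high hydrolysis largely suppresses, so use it only if you want those, and stay below clearing.

Start with a mixture that clears below about 60 °C. Aim for shells 100 to 200 µm across and 5 to 15 µm thick, warming the device if the cholesteric is too viscous, without clearing it. Let them anneal overnight.

Mount a sparse single layer in a flat glass capillary, which limits evaporation and drift. Fill one about 1.5 times deeper than the shell diameter, avoiding bubbles, and seal it with epoxy. Coverslips with spacers also work and are easier to reopen. Fix it to the levelled stage with thermal paste outside the viewing area, cover it and let the shells settle.

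Take an overview image, then follow about ten isolated shells with a long working distance 10× or 20× objective. Record transmission between crossed polarisers for defects and reflection for colour, with exposure and white balance fixed. Ramp at 1 °C per minute, slowing to 0.1 to 0.2 within three degrees of clearing, and capture temperature-stamped frames every few seconds so that wandering shells remain identifiable.

Check the stage offset using a known clearing point in an identical capillary. Fill several spares too, and take one through the full cycle first, since survival may vary with the mixture. Expect an irregular fan texture after cooling, which reorganises very slowly, so record the uniform texture before clearing.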